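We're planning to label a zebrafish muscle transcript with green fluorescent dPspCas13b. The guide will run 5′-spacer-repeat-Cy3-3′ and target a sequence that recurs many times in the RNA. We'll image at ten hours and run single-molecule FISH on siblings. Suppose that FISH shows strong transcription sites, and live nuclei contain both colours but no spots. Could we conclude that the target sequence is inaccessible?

Most people would first suspect a failed injection, but both colours in the nuclei would dispose of that.

My concern is that your whole inference rests on one decorated version of a molecule. A group attached beside a binding surface can stop it working without changing its abundance or location, and the defect is then attributed to something else. There is a loose parallel in yeast, where a detection tag reportedly turns a mutation that helps cells finish mitosis into one that hinders them. That mechanism is unknown, but the untagged version is needed to interpret the mutation.

Your dye is attached to the direct repeat, which dPspCas13b must recognise. Cy3 there can erase labelling even of a target that a plain guide detects, probably by perturbing folding or recognition. So you couldn't conclude inaccessibility, and you might reject a useful site.

Keep the same spacer, move Cy3 to its free 5′ end, and leave the repeat entirely native. Run that guide alongside an unmodified one and a non-targeting one, each at about 8.4 µM with 5.6 µM protein. Look for green nuclear puncta, excluding the larger nucleolar aggregates, and verify them by FISH. Only if the redesigned guide also fails does accessibility become worth investigating.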